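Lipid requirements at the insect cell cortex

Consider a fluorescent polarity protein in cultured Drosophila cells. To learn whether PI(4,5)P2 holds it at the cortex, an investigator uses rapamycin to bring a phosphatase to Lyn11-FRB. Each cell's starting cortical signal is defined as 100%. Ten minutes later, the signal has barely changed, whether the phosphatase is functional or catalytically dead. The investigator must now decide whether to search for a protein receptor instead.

Every cell measured contains Lyn11-FRB. This tether can itself lower a protein's membrane localization, although evidence across proteins and species is lacking. Both groups would share that deficit, and rescaling to 100% would conceal it. Therefore, express the protein equally with and without the tether, and compare cortical intensity divided by the sum of cortical and cytosolic intensities, without rescaling. Next, check the negative result in tether-free cells given constitutive 5-phosphatase IV for roughly 14 hours, verifying depletion with a reporter. Cortical loss absent from inactive-enzyme controls argues for a direct or indirect lipid requirement.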